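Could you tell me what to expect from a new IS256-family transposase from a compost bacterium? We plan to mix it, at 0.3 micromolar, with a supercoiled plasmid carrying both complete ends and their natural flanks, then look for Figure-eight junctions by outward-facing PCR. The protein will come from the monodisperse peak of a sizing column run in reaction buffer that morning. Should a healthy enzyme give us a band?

Most people would worry about aggregation, but a fresh, monodisperse peak in the same buffer makes that unlikely.

I would look instead at your offering the DNA in only one physical form. An enzyme that performs successive reactions can want its substrate arranged differently for each, so the customary form may conceal the very step being assayed. Here the customary form is supercoiled plasmid, and the step is end joining. A healthy enzyme could leave your lane blank, and you might discard it as dead.

My reason is its relative ISCth4, which integrates faster into supercoiled targets but makes detectable junctions only on linearized donor. Supercoils may hinder the bending of an end into the active site, although that is untested. The evidence is thin, and your protein could behave differently.

Cut the donor once in the backbone, sparing both ends and flanks, before adding transposase. Make that your main reaction, with equal supercoiled donor beside it and a no-protein control. Linearize the supercoiled sample after stopping it, so that the templates amplify comparably. If your enzyme shares the preference, the precut donor should give the stronger band, or the only one.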